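A protective additive used in large excess can alter the very property under test. Detergent added to keep a protein dissolved can lower its melting temperature, probably by binding greasy regions exposed on unfolding. A storage test at body temperature can then partly unfold it from the start, and misjudge its shelf life.

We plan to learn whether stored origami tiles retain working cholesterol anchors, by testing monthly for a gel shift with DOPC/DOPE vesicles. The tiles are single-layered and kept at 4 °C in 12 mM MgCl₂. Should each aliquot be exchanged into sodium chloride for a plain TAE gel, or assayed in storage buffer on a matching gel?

The additive here is magnesium, and the property is membrane binding. Whereas detergent makes the protein look worse, magnesium can flatter the tiles by bridging their DNA to lipid headgroups. A batch with failed anchors could pass.

Choose the exchange. Sample, vesicles, gel and running buffer must all lack magnesium, and adding NaCl is no substitute for removing it. Use five filter washes with 50 mM HEPES, 500 mM NaCl, pH 7.6, and make vesicles in the same solution. Confirm folding microscopically, then run in ice-cooled 0.5× TAE. The effect is not seen consistently across laboratories, so check anchor-free tiles under both conditions at the outset, and require an unshifted control every month.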